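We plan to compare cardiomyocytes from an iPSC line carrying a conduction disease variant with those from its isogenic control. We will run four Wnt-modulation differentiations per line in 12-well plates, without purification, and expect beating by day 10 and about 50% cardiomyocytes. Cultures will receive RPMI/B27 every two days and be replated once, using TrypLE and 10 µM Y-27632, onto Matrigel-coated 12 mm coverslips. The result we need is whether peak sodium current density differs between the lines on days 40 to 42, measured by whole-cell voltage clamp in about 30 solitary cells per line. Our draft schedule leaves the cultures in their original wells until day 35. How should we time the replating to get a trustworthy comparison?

Replating on day 35 gives five to seven days before recording, and I want to know whether that interval, or the handling itself, could distort sodium current density.

I'll start with TrypLE. Proteolysis can injure surface channels, and freshly dissociated cells change shape and capacitance. That would worry me after one day, but five days should allow substantial channel replacement and reattachment. It argues against moving the replating later.

Y-27632 alters the cytoskeleton and spreading, so it could affect both channel trafficking and the capacitance I divide by. Provided it is only in the plating medium, though, the day 37 feed removes it, leaving at least three days without it.

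Would earlier be better? Around days 12 to 20, the cells would come apart more easily. But these cultures are unpurified, and about half the cells are non-myocytes, many able to divide. Given three or four weeks of free space, they could overrun the coverslips and leave few solitary cardiomyocytes. Those remaining would also have spent weeks without the cell contacts that help organise sodium channels. With only one replating, I couldn't separate them again.

The objection I can't fully dismiss is that those same non-myocytes will have laid down matrix for five weeks. A day 35 sheet may need long digestion and hard trituration, which could preferentially kill larger, more mature cardiomyocytes. If the lines differ in composition, the survivors could be selected differently despite being isogenic, and recovery time wouldn't undo that. Still, nothing stated suggests that dissociation is failing, and this risk is easier to check and manage than weeks of overgrowth.

I would therefore keep day 35, replate sparsely, and record on days 40 to 42 with the same timing for both lines. My one precaution is to dissociate a spare well of each line a few days beforehand, establishing a common digestion that releases viable cardiomyocytes comparably, with a collagenase pretreatment for both if the sheets resist.

I expect enough recovered, solitary cells for a fair comparison. I'm fairly confident about the timing, though less sure that four differentiations per line will resolve a small difference.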